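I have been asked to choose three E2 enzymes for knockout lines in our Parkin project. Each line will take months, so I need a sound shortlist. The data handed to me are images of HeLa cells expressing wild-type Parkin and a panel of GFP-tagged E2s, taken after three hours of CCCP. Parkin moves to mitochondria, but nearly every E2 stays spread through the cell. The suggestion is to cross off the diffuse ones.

I can't cross anything off yet. An E2 binds Parkin briefly, hands over its ubiquitin and leaves, so a true partner can look diffuse. I need to block that transfer and make many weak contacts hold together.

Self-associating tags should do this. Inactive Parkin C431A normally recruits poorly because it cannot deposit ubiquitin for PINK1 to phosphorylate. With the oligomeric Ash tag, it accumulates anyway, probably because each molecule bound to scarce phospho-ubiquitin brings others along. That gives me a platform for trapping E2s.

1. I will coexpress Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green. This is the change that matters most, since multivalent binding turns fleeting contacts into foci.
2. I will keep each E2's catalytic cysteine, because loaded ubiquitin stabilizes binding. I will remove transmembrane anchors, since those fusions can distort organelles.
3. I will image with a mitochondrial marker before and after depolarization, because some fusions are nuclear or punctate at baseline. For each cell, I will divide green intensity overlapping the marker by total green intensity, then look for a rise with treatment.
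4. I will run Azami-Green alone and binding-defective UBE2L3 F63R. Neither should be recruited.
5. I will verify that each hit loads with ubiquitin, then test it with active Parkin on isolated damaged mitochondria across tenfold enzyme dilutions.

I mustn't rank the candidates by brightness alone. Foci demonstrate binding, and some recruited E2s support little ubiquitination. The approach also rests on overexpression in one cell line, so I should stain for Parkin and confirm that the Ash fusion reaches mitochondria in our hands before trusting a negative result.

The three knockouts will come from the E2s that are specifically recruited and still support ubiquitination when diluted.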